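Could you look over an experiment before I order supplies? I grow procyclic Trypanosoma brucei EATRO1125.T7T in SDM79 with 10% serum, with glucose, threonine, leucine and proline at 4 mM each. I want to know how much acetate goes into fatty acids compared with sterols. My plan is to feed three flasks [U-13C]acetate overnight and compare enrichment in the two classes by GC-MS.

Measure incorporation with [1-14C]acetate. In these cells it enters both classes about equally, yet 13C GC-MS detects label only in sterols, so your plan would mislead you.

Label 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi. Separate fatty acid methyl esters and sterols by thin-layer chromatography. Divide each band's dpm by the medium's dpm per nmol of acetate, correct for the fraction analysed, and normalise to time and cell number.

Keep GC-MS for identifying the sterols, and report flat fatty acid enrichment as below detection.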